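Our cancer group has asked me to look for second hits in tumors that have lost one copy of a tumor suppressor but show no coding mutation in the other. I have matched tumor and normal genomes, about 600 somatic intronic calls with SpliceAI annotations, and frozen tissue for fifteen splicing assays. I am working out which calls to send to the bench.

A mutation can disable a branchpoint and still score zero in SpliceAI. That applies to somatic changes too, so no adjustment of my threshold will catch them all.

I will therefore screen all 600 calls by location as well, using both experimental and predicted human branchpoints 3–100 nucleotides ahead of acceptors. A substitution or any part of a deletion qualifies if it hits the branchpoint or the two bases before it on the transcript. Motif deletions and branchpoint or −2 changes head this list, particularly where the intron has a single site. Another list will hold newly made acceptor dinucleotides between the branchpoint and the native acceptor, regardless of strength.

Each list gets tissue alongside the high SpliceAI scorers, and I will keep the rankings apart. The assays must detect skipping and intron retention.

These priorities come from inherited disease, and I do not know their yield in tumors. I will check recovery of published variants of both types, expect many negatives, and compare any missplicing with samples lacking the mutation.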